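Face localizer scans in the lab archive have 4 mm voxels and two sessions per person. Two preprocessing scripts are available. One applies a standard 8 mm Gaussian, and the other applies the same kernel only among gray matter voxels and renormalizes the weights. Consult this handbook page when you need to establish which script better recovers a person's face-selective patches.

At this resolution, masking can shrink a kernel's pool to a single-voxel sheet. In the idealized case, it then averages about a third as many voxels at the same FWHM, so it may score well merely by blurring less.

1. Score both scripts at several widths, and unsmoothed data, against the other session. This keeps the reference independent and reveals whether smoothing helps at all.
2. Run many unit-variance white noise images through each person's mask and resampling. Calculate N = 1/output variance per gray matter voxel, which counts the voxels effectively averaged.
3. Shrink the standard Gaussian until its median N matches the masked version's. **This is the comparison that tests the mask.** Check real residual variances too, since correlated noise makes the match inexact.
4. Plot Dice, correlation and absolute error against N. Overlapping curves mean averaging suffices as an explanation, while a masked advantage supports anatomy. If neither beats unsmoothed data, call the better script less damaging for these scans.
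5. List reliability and gray matter share separately, because both can rise without better accuracy.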